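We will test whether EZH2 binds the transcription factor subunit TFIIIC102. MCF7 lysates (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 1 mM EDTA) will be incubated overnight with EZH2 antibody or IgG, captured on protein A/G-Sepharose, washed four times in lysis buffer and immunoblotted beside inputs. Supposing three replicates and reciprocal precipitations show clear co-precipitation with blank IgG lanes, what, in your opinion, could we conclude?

Since both proteins work on chromatin, I would first ask whether DNA could carry one down with the other. With 150 mM salt, NP-40 and no sonication, most chromatin stays in the nuclear material and is discarded when you clear the lysate, taking tightly bound EZH2 and TFIIIC with it. EDTA also suppresses the nucleases that would release soluble fragments. A DNA bridge would need surviving fragments that carry both proteins through four washes. Your IgG and reciprocal controls would not expose that, but it is an unlikely main source of a clear signal from a well-cleared, unsheared lysate.

The soluble fraction does retain RNA, which EZH2 binds rather promiscuously, along with the other PRC2 and TFIIIC subunits. Either could link the two proteins on the beads. Bridging by partner proteins is especially plausible because both normally live in stable complexes, and the blot would look the same as for direct contact. This limits how precisely you can describe the interaction, although the association would still be real.

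I would conclude that EZH2 and TFIIIC102 associate specifically and reproducibly in soluble MCF7 extracts, probably as parts of their respective complexes. The result would not show direct binding or association at particular genes. To call it independent of nucleic acids, add a Benzonase-treated sample, supplying magnesium in excess of the EDTA and confirming digestion. A claim of direct binding would need purified proteins.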